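Benchmarks of protein interaction predictors are meant to identify the program that best finds binding partners. They count correct answers among each program's top guesses. Because a protein paired with itself is an unusually safe guess, a list crowded with such pairs can win without revealing new partners.

Estimates of how activity propagates between neurons have a related weakness. With calcium imaging they come out too low when few cells are recorded, so animals should be compared at one adequate cell count. In both cases, the makeup of the sample alters the score independently of the property being judged.

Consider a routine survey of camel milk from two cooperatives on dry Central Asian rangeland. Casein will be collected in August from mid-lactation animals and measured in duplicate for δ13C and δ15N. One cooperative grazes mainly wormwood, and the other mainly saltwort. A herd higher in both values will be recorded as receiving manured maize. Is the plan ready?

Diet makeup corresponds here to the share of self-pairs or the number of cells. Wormwood is C3 and many saltworts are C4, so the second herd may gain on both values without any maize.

The plan needs a forage baseline. Wild C4 herbs can be naturally enriched in δ15N, by about 2.3‰ over C3 herbs in semi-arid northern China. Results from other places are mixed, so sample both types together at unmanured sites on each range. Since the herds cannot readily be matched, calculate the correction. Estimate the C4 fraction f from δ13C, and convert it to a nitrogen share, f × N4 / (f × N4 + (1 − f) × N3), using the plants' nitrogen concentrations. Shares of 0.1 and 0.7 with a 2‰ offset predict a 1.2‰ gap. Subtract the prediction before flagging either herd.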